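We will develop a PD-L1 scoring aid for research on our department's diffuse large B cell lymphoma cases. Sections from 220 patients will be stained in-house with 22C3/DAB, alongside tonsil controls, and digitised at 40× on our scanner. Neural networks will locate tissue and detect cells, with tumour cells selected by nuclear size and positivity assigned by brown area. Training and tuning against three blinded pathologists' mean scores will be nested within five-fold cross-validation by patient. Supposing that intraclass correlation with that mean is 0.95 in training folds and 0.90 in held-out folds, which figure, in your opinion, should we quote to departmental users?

Let's start with what the software sees, which is brown area around large nuclei. In this lymphoma, macrophages are often PD-L1 positive and can have nuclei approaching tumour size, so a tumour with no PD-L1 at all could still receive a positive score. Could that be behind our agreement? Pathologists try to exclude macrophages, so if the software were mostly counting them, it would overcall macrophage-rich cases and agreement would suffer. Any such disagreement is already included in the held-out figure. Mistakes shared with the pathologists would remain hidden, which is why we describe the result as agreement with their scores.

Next, brown area depends on DAB development and scanner colour response, so another laboratory's slides could shift the scores appreciably. But our users will have our staining, our scanner and our kind of cases, just as in the validation, with tonsil controls to reveal drift. That concern would matter only if we exported the tool or changed the workflow.

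Now we put the two numbers side by side. The 0.95 comes from cases used to fit the model, so it is optimistic. The 0.90 comes from patients kept out of both training and tuning, which matches what happens when a new departmental case arrives. The modest gap is unsurprising.

We should quote 0.90, with its confidence interval, as the cross-validated intraclass correlation with the mean of three pathologists for diffuse large B cell lymphoma stained with 22C3 and scanned in our department.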